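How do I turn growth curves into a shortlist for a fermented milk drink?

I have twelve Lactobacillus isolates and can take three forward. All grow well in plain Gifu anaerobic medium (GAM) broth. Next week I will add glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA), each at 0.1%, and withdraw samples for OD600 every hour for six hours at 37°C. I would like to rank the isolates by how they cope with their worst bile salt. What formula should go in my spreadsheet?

Best answer: Halve the GDCA to 0.05% before you collect anything. At 0.1%, it can slowly turn a GAM culture solid, so tubes that pipette normally in the morning may be impossible to sample later. GDCA may well be the harshest salt for your isolates, in which case your whole ranking would rest on those tubes. No blank subtraction or scoring formula would repair it.

1. Keep GCA, TCA and TDCA at 0.1%. TDCA has the same deoxycholate core as GDCA but remains usable at that level.
2. Rehearse all six hours with inoculated and sterile tubes, tilting and pipetting them hourly. Evidence for the solidification is sparse and its mechanism is unknown, so confirm that 0.05% works with your isolates and your batch of GAM. Lower the dose and repeat if anything thickens, keeping each salt's dose the same across isolates.
3. Run replicate cultures, with a bile-free control for every isolate and a sterile blank for every medium. Reject readings from thickening tubes, and do not enter them as zero growth.
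4. For each hour, calculate R = 100 × (treated OD600 − treated blank) / (control OD600 − control blank).
5. Average the six-hour R values across replicates for each salt. Take each isolate's lowest average as its score and rank from highest to lowest, treating gaps within replicate scatter as ties.
6. Check the finalists by colony counts from fluid cultures, since R describes turbidity and does not establish survival.

State the doses beside the ranking. If you also want to say which salt is most toxic, add a set with all four at about 1 mM. If your product specification demands tolerance of at least 0.1% GDCA, find the minimum inhibitory concentration on MRS agar, using about 0.1–0.75% and five days of anaerobic incubation.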